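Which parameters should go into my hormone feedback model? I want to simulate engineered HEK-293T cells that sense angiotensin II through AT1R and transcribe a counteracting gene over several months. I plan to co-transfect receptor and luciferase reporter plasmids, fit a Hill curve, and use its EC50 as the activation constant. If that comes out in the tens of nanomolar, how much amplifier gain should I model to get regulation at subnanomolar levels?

Your activation constant would come from transient cells, while your model describes a long-lived line. For this sensor, co-transfection puts the EC50 over a hundred times above that of a selected pool with AT1R integrated, even when the pool's reporter remains transient. Your simulation could therefore demand gain that the real cells never need. Don't rely on adjusting plasmid ratios to repair the estimate. Integrate AT1R, select a pool, transfect the reporter and measure a full dose-response curve. Fit the model to those data before adding any amplifier term.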